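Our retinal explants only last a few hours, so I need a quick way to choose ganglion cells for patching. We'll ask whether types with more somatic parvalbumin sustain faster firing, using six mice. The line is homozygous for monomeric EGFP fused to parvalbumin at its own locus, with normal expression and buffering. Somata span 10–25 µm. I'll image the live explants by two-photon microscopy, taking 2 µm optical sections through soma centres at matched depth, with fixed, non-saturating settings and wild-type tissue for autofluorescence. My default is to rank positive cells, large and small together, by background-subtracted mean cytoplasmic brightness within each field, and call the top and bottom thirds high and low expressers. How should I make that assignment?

I need brightness to mean the same thing in every cell I rank. With a homozygous fusion at the native locus, each parvalbumin molecule carries one EGFP and there is no untagged pool. Expression and buffering are normal, so fluorescence should track the protein I care about.

Size is my first concern, since it varies with ganglion cell type and could itself predict firing. If I collected light from whole somata, large cells would look brighter at equal concentration. But I'm taking a mean within a 2 µm section, and even my smallest soma is five times that thick. Could curvature still dilute the signal in small cells? At a radius of 5 µm, the edge moves inward only about 0.1 µm at 1 µm above or below the centre, which is negligible for an ordinary cytoplasmic outline. Large and small cells therefore both fill the sampled volume, and measuring cytoplasm keeps differences in nuclear share out of the mean. I'm reading concentration, which is what matters for buffering, and dividing by size would introduce a bias.

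Depth could change brightness through scattering, but it's matched. Fixed, non-saturating settings preserve the order at the bright end, and wild-type tissue tells me what counts as positive at the dim end. Both groups get the same laser exposure before patching.

Ranking within fields makes the labels relative, so a borderline cell could change category with its neighbours. However, ganglion cell types are intermingled across the retina, and dropping the middle third separates the groups. Chance differences in field composition should mostly blur a relationship, while local ranking protects me from optical differences between explants.

I'll keep my default: rank large and small positive cells together within each field by background-subtracted mean cytoplasmic brightness, and patch the top and bottom thirds as high and low expressers.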